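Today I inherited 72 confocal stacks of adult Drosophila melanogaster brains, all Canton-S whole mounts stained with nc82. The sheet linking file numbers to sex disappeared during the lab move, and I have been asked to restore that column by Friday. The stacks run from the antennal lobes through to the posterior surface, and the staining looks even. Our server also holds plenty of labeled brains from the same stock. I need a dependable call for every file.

Most people would start by measuring DA1, and that was my first thought too. But glomerular sizes overlap between the sexes, and I could mislabel something like one brain in seven. The stronger evidence is in the protocerebrum, in regions that cut across the named compartments. It took registration to discover them, but I can see them in raw slices.

Is that enough for individual calls? The male-enlarged regions together are about 40% bigger in males, putting the sexes roughly six standard deviations apart if their spreads are similar. Ideal accuracy at separation d is Φ(d/2), with Φ the standard normal cumulative distribution, so that gives over 99%.

I will train on labeled brains, side by side at matching depths. First I will follow the mushroom body peduncle and look for the expanded male ring around it. Next comes the thicker arch above the central complex, then the larger lateral junction where the two meet, then the pars intercerebralis region at the dorsal midline. Large DA1 glomeruli and medial gamma lobe tips can back up a male call. The female-enlarged regions are too inconsistent to count for much.

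Before opening the unknowns, I will have someone hide the labels on a fresh set. The visual method rests on one laboratory's experience, and I am new to it. If I miss more than the odd brain, I will recheck my landmarks and look for dorsal tears or dim interiors. Even penetration takes two to three days at 4°C in each antibody, primary and secondary.

Should we want automation, I would nonrigidly register about 40 brains per sex to a mixed-sex average, run voxelwise t tests on Jacobian determinants, and threshold by permutation at a brain-wide error rate of 0.05. Total volume inside the male-enlarged mask would be the classifier, validated on independent brains. For Friday, looking should suffice, and I will head the column "sex inferred from anatomy."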